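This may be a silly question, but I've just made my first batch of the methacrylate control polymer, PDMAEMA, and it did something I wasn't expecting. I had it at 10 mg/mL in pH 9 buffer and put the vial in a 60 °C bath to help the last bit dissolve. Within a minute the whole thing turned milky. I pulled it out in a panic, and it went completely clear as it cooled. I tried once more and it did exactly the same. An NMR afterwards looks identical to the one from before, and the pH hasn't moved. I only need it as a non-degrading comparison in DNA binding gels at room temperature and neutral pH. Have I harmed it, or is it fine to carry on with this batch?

Your batch is fine, so carry on. PDMAEMA becomes less soluble in water as it warms, and you took it above its cloud point. At pH 9 most of the amines are uncharged, so the chains collapse and clump together, typically at around 40 to 50 °C, depending on molecular weight and salt. They redissolve on cooling, just as you saw.

The unchanged NMR and pH support this. The methacrylate is far more resistant to hydrolysis than PDMAEA, and a couple of brief warmings won't have troubled it. At neutral pH and room temperature it carries much more charge and will stay dissolved in your binding experiments.

Next time, dissolve it at room temperature in water, adding dilute HCl a little at a time to reach pH 6 to 7. Acid helps the last bit dissolve much better than heat does. Keep the stock in the fridge.

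You can use the present solution too. Just bring it to neutral pH, note the final volume for your N/P calculations, and dilute it into the same buffer as your other polymers so that the comparison is fair.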